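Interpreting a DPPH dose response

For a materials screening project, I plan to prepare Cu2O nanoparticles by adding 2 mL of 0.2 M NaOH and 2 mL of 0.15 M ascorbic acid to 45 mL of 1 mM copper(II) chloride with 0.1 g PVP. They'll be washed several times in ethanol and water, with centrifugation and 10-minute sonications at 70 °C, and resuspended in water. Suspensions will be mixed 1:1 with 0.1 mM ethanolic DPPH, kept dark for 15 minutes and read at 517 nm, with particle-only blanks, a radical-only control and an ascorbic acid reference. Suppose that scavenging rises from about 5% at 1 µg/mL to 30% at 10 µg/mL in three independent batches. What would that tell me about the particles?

Let's follow the reducing equivalents. We start with 300 µmol of ascorbic acid and 45 µmol of copper, giving at most about 3 mg of Cu2O. Most ascorbate stays in the supernatant, but could carryover explain our signal? The assay contains 50 µM DPPH, so 30% means 15 µM reduced, requiring about 7.5 µM ascorbate. That is roughly an eighth to a quarter of the particle mass, depending on whether our dose is quoted after or before mixing. Several washes with hot sonication make that much retention unlikely.

Those washes may also oxidise some surface copper, but that would cost us activity. What reaches the assay can supply up to roughly 70–140 µM copper(I), comfortably enough for the bleaching, with some probably ending up as copper(II).

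Finally, could DPPH just stick to the particles? We would need it to bind at around their own mass or half of it, which is implausible in 50% ethanol. Our particle blanks handle their colour and scattering.

So we can conclude that the washed particles have reproducible, dose-dependent DPPH-scavenging activity, most likely through electron donation by copper(I). We have not reached 50% scavenging, so we cannot quote an IC50, and this assay does not establish catalytic or biological antioxidant activity.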